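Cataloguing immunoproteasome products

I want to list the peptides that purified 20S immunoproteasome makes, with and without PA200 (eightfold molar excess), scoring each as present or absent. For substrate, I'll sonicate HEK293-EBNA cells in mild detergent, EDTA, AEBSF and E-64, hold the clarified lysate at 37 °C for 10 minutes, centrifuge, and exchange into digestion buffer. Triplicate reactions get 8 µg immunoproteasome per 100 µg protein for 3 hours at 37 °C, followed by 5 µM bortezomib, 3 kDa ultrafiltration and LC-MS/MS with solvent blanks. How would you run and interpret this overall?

Let's follow what survives in the lysate. HEK293 cells contain plenty of standard proteasomes. These are threonine proteases, which AEBSF, E-64 and EDTA do not effectively inactivate. Mild detergent, sonication and ten minutes at 37 °C leave the 20S core intact, while losing magnesium and ATP mainly releases it from 26S complexes. It stays soluble during clarification and is retained during buffer exchange, so our substrate brings its own active enzyme.

Is there enough to matter? At roughly 0.5 to 1% of soluble protein, we would have 0.5 to 1 µg beside our added 8 µg. That is a minority, but three hours should yield many detectable peptides, and presence scoring counts them just like major products. PA200 can also activate these endogenous cores, so the background need not cancel between conditions. Bortezomib only stops the reaction at the end, and solvent blanks contain none of this background.

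Buffer exchange also removes EDTA and free inhibitors. Surviving peptidases, including any metalloenzymes that regain activity, can then trim genuine products, and the 3 kDa filter passes those too.

As written, we would get a mixed catalogue that we could not assign to the immunoproteasome. I would first inactivate the substrate, for example by heating at 95 °C, accepting some precipitation and altered folding. Alternatively, we could use irreversible epoxomicin and remove it thoroughly, although other peptidases would remain. We would then confirm loss of activity with fluorogenic substrates and check that added immunoproteasome still works. Alongside both reactions, we would run lysate alone and lysate plus PA200 for the full three hours, with time-zero samples. We should count only peptides absent from, or strongly enriched over, their matching control, and check intensities before calling any peptide unique to PA200.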